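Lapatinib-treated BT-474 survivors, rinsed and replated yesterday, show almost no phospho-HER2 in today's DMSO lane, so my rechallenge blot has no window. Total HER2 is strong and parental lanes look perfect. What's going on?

My best bet is lapatinib carryover. It dissociates slowly from its targets and accumulates in cells, so a rinse and one night can leave HER2 inhibited. It also stabilises inactive HER2, which fits your strong total signal.

Next time, wash three times with warm complete medium, change it again after a few hours and then daily, and collect lysates at 24, 48, 72 and 96 hours. Include parentals given a few hours of lapatinib and the same washout. If they also stay blank at 24 hours, carryover is enough to explain it. Rechallenge at the earliest time the signal plateaus, since tolerance can fade during a long holiday.

If pulsed parentals recover well before survivors, consider slow recovery from replating, especially if the survivors are sparse or quiescent. Washing them in their original dish and matching confluence will test that. A signal that stays low beyond four or five days makes a real change in HER2 activity more plausible.

For now, probe your existing lysates for phospho-HER3, phospho-AKT and phospho-ERK. Suppression throughout fits continued inhibition, while restored AKT or ERK suggests adaptation. Bypass signalling can restore both with HER2 still inhibited, so judge washout by phospho-HER2 relative to total HER2. If the window stays narrow, give both populations lapatinib for one to two hours, then 50 ng/mL heregulin for 10 to 15 minutes, and read phospho-HER3 and phospho-AKT, bearing in mind that heregulin itself reduces lapatinib sensitivity.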